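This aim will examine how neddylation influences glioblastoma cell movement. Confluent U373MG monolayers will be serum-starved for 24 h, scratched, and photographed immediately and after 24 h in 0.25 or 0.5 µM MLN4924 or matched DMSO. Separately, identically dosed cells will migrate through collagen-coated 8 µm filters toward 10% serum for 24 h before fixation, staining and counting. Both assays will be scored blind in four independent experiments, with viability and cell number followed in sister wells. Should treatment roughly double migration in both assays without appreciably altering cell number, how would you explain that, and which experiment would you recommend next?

The two assays complement each other well. Faster scratch closure could reflect proliferation, and higher filter counts could reflect survival, but neither explains a doubling in both when cell number is unchanged.

Could MLN4924 be acting through the related ubiquitin- or SUMO-activating enzymes? It inhibits purified NEDD8-activating enzyme at roughly 5 nM, whereas those enzymes require micromolar concentrations, and competition from cellular ATP makes them harder still to inhibit. At 0.25 to 0.5 µM, cullin neddylation should be largely lost while ubiquitin and SUMO activation continue, so this is an unlikely explanation.

I would therefore conclude that neddylation normally restrains U373MG migration. The most plausible mechanism is that inactive cullin-RING ligases allow a protein that promotes motility to accumulate, although a non-cullin NEDD8 substrate could also be responsible. To separate these possibilities, I recommend next knocking down RBX1, RBX2 and the individual cullins, with NEDD8 knockdown as the reference, and testing which reproduces the increase in migration.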